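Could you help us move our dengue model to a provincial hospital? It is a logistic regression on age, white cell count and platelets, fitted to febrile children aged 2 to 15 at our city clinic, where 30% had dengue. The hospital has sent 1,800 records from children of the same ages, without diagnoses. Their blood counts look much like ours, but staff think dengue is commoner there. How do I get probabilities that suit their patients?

First measure the hospital's prevalence, π, with confirmed diagnoses. Use recent, representative laboratory records, or test consecutive eligible children whatever their scores. About 100 give a 95% margin of ±10 percentage points, and 400 give ±5.

It is tempting to extract π from your 1,800 records by expectation-maximisation or confusion-matrix inversion. Both require predictor distributions within cases and non-cases to be unchanged between sites. Similar-looking counts do not establish that, and small differences can become large prevalence errors. Averaging the unadjusted predictions may be less biased, but it pulls towards your 30%, so treat it as a rough guess while you wait.

Once you have π, convert each prediction p to q:

logit(q) = logit(p) + logit(π) − logit(0.30), where logit(x) = ln[x/(1 − x)].

Even the correct prevalence does not always help, so compare calibration plots and deviance before and after, preferably on held-out confirmed children. If miscalibration remains, refit the intercept and slope on logit(p), or retrain. Choose the decision threshold locally, and refresh π as seasons change.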